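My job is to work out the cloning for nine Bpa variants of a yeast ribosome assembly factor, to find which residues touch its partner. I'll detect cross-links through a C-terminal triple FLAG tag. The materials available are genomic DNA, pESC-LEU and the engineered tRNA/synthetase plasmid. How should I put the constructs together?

Products truncated at the amber codon are the obvious worry, but they will lack my C-terminal tag and won't clutter the blot.

What I haven't examined is the off-the-shelf DNA. Long-used stocks can harbor active genes unrelated to their purpose, whose effects look like results. Chick embryos can make a viral protein from inherited sequences, so staining suggests infection where none occurred.

My equivalent sits beside the marker, and would lose me true contacts. pESC-LEU includes a leucine tRNA gene starting 463 nucleotides upstream of the LEU2 start codon, reported to reduce Bpa incorporation greatly. Why it does so remains unsettled.

I'll confirm that HpaI and SfoI cut only there, drop out the segment between them, and close the blunt ends. After sequencing and checking growth without leucine, I'll add the tagged gene, then the nine amber codons separately. Any other LEU2 vector I borrow gets searched first.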